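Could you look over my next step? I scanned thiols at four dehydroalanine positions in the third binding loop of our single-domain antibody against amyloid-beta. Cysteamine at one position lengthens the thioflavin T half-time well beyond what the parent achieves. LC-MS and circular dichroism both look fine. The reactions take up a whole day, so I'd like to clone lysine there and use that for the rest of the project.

Keep making the adduct, and plan on lysine losing the improvement. Your chemistry produces D and L residues and may subtly reshape the loop, whereas expression gives only L. Neither of your quality checks excludes those differences. The evidence is limited and the cause unresolved, so test your own site.

Put the parent, adduct, lysine mutant and lysine mutant carried through the same reactions on one plate at matching dilutions. That last sample checks whether processing alone helps. Change over only if the untreated mutant shows the adduct's dose response and inhibits the same aggregation steps.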